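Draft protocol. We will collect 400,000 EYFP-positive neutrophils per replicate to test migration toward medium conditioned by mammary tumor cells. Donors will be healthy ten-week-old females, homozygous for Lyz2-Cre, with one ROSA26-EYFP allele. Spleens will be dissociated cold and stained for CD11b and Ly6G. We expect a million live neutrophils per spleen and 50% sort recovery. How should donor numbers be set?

Comments. Lyz2-Cre also marks monocytes, but the Ly6G stain lets you exclude them.

Using a standard labeling rate means assuming coverage, which overstates yield when cells come from a setting where more escape the label. Within mammary tumors, even homozygotes can show only about 20% neutrophil labeling. That shortfall is unexplained and inconsistent across labs, so check it whenever you harvest tumors.

These donors have none, however, and the cells meet tumor medium only after collection. Healthy spleen is exactly where the usual 60–80% applies, so use it.

1. Take 0.6 as the labeled fraction.
2. Multiply by a million cells and 0.5 recovery, giving 300,000 per donor.
3. Pool two spleens per replicate, and sort live CD11b+ Ly6G+ EYFP+ cells as usual.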